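It is easy to conclude that a protein domain activates genes if, fused to the DNA-binding protein TetR, it lights a malaria parasite's reporter until a drug releases the fusion from DNA. But the drug removes TetR too, and TetR alone can drive the reporter, by an unknown mechanism.

In fly larvae, a transgene may seem to weaken muscle responses to single packets of transmitter, compared with wild type. Yet the Gal4 driver that switches it on can do this unaided, also for unknown reasons.

Both comparisons remove the carrier with the feature being tested, and so attribute the carrier's effects to the feature.

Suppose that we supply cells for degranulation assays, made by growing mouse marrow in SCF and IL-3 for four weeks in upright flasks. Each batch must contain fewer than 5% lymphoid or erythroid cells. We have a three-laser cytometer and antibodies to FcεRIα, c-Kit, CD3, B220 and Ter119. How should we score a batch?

The parts line up as follows.

| Case | Feature | Carrier | Fair baseline |
|---|---|---|---|
| Parasite | Domain | TetR | TetR alone |
| Fly | Transgene | Driver | Driver alone |
| Marrow | Antigen recognition | Labelled antibody | Isotype control |

A fluorescence-minus-one tube would omit the carrier. These batches will be mostly mast cells, which bind antibodies nonspecifically, so their broad, dim staining would count as contamination and good batches could fail.

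For every batch, prepare the complete panel with the three lineage antibodies replaced by controls matched for isotype, fluorochrome and concentration. Unlike the genetic cases, this one also offers a reagent that suppresses the background: heparin, added with Fc block before staining. Select the lowest dose that brings isotype staining close to the fluorescence-minus-one level without dimming positives in fresh marrow. Treat all tubes alike, and apply the 5% limit to cells above the isotype boundary, placed for example at its 99.5th percentile.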